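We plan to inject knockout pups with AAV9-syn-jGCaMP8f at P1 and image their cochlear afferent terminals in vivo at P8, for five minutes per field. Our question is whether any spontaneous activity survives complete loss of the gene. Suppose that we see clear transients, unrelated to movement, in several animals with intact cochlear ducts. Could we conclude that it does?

You are looking for events in small, possibly dim structures, where noise can bury the weaker ones. This injection gives about a tenth of the rate seen with transgenic GCaMP6, probably because of low expression, which is why baseline frequencies call for a transgenic.

To mislead you, though, that loss needs a conclusion resting on how many events there were, or on seeing none. Yours would rest on events that you did see, and any you missed would only add to them.

So yes, you could conclude that spontaneous activity persists without the gene. Go ahead with the virus as planned, and show the traces from each animal.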